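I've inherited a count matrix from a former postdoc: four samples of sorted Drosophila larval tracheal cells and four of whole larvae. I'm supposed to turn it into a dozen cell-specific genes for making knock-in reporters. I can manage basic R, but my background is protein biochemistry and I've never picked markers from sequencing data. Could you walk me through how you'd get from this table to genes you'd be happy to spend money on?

I'd shortlist genes that are abundant and strongly enriched in the sorted cells, then check their specificity independently before ordering anything. Enrichment over whole larvae can't exclude expression in another small tissue.

First confirm that the table contains raw counts, and find out the larval stage and sorting driver. Load it into DESeq2, keep genes with at least ten counts in four samples, and run plotPCA on vst-transformed data. The groups should separate clearly, with btl and trh enriched in the sorted samples. Check Mhc, Lsp2 and Hml for muscle, fat body and blood cell contamination.

Run DESeq with whole larvae as the reference, then lfcShrink to tame noisy estimates. Start with an adjusted p below 0.01 and a log2 fold change above 3, relaxing to 2 if few pass. Rank by fold change, favouring genes with several hundred normalised counts in every sorted replicate, since weak expression makes dim reporters.

Look up the top fifty in FlyBase, FlyAtlas 2 and the BDGP embryonic in situ images, going deeper if known trachea-specific genes rank lower. Set aside any block of another organ's products, such as digestive enzymes, since abundant transcripts from a few co-sorted cells can outrank real markers. Drop heat shock and other stress genes, which dissociation induces, unless the images show tracheal expression, and watch for cuticle genes shared with epidermis or gut.

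Test about twenty by HCR in situ at your stage, and choose the best twelve. Check for existing CRIMIC or protein trap stocks first, as some reporters may already exist. For secreted products, use a T2A nuclear reporter so the signal marks the producing cell.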